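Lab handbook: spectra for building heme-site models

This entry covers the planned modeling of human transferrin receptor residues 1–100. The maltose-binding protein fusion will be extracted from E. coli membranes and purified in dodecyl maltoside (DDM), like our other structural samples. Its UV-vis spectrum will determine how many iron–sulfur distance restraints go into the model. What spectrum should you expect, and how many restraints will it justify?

Expect the DDM recipe below to give one band near 385 nm with a shoulder near 455 nm. The same fusion purified in Triton X-100 gives a split Soret band near 370 and 450 nm, the signature of two cysteine thiolates. Most of the heme probably loses one cysteine in the DDM preparation, so a model based on it alone could omit a ligand.

1. Divide a single membrane batch in two and work on both portions together. This keeps differences between cultures out of the comparison.

2. Solubilize one portion with 1% Triton, dropping to 0.1% for later buffers. Use 2% DDM, dropping to 0.2%, for the other. This pairing matters most, since it reveals whether your restraint count depends on purification.

3. Take Triton from a fresh stock held at 4 °C away from light. Peroxides change heme spectra.

4. Exclude imidazole. It displaces cysteine from heme and can remove the split from both samples.

5. Record each spectrum against the corresponding buffer and overlay the shapes. If they match, either recipe can supply your samples.

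6. If they differ, purify again and include a third portion in 1% then 0.1% DDM. If both DDM portions differ from Triton, suspect detergent type. If only the stronger one differs, suspect concentration. If the difference vanishes, suspect the earlier preparation.

7. Where only one recipe consistently gives a split, use it unchanged for parallel purifications of wild type, C62A and C67A. In Triton, expect both mutants to peak near 385 nm. Wild type in DDM already peaks there and makes a misleading reference.

8. Label the model as describing the fusion under that recipe, because these spectra do not reveal coordination in native membranes. Send the modelers both wild-type spectra, and specify two iron–sulfur restraints if the split repeats and the mutants lose it.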